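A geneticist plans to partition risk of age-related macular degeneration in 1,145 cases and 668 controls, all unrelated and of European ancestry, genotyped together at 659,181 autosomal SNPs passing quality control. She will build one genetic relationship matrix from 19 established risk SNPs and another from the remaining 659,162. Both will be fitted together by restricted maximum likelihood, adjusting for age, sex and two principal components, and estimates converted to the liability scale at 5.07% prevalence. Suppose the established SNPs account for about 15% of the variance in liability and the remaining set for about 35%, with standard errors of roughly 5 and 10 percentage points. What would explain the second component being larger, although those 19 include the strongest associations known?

My first thought is that the large set contains neighbours of the 19 SNPs and might borrow their signal. But the matrices are fitted together, so shared signal goes mainly to the small matrix, which captures it far more efficiently. Secondary signals at loci such as CFH can remain, but they would need to supply about 20 percentage points to erase the gap, more than the lead SNPs themselves explain. I would roughly expect a few points.

I also ask whether cases and controls differ in ways besides disease, because small systematic differences accumulate across 659,162 SNPs instead of cancelling. Joint genotyping, shared ancestry and principal components make a dominant artefact unlikely. Both components receive the same liability conversion, so an inaccurate prevalence would not change their order.

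I would therefore explain the result by many small effects adding up. The established SNPs average about 0.8% of variance each, while the rest average about 0.00005% but tag common variation throughout the genome, including many effects too weak to reach significance individually. Their total can readily be larger. That supports a substantial polygenic contribution beyond the 19 SNPs, although the gap itself, 20 points with a standard error of roughly 11, is imprecise.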